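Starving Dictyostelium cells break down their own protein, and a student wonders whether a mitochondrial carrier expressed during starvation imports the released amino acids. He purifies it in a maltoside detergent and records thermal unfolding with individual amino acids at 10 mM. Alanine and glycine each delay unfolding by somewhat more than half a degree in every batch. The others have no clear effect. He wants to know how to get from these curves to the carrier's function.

Two different proteins could have produced these curves, and the right experiment can be derived by asking where their behavior would differ.

The first recognizes glycine and alanine. Binding favors its folded state, so it melts later. The second transports something absent from the student's plate. It also melts later, because these amino acids can give detergent-purified carriers around half a degree to one degree of nonspecific stability at concentrations as low as 10 mM.

Both proteins would give the same answer batch after batch. Both would respond to a chemically similar pair and could ignore everything else tested. Both could respond more at a higher dose. None of those observations can tell him which protein he has.

The explanations diverge over other carriers. Recognition predicts that a carrier devoted to phosphate or nucleotides will lack the response. General stabilization predicts that it will share it.

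He should therefore obtain several such proteins, for example the ADP/ATP, phosphate and dicarboxylate carriers. To make protein identity the only variable, he should use the same maltoside, lipid and buffer as far as possible. Each protein, including his own, is then melted alone and with each hit at 10 and 50 mM. Because their intrinsic stabilities differ, the quantity to compare at each dose is Tm with compound minus that same protein's Tm without it. Independent preparations supply the uncertainty.

If his carrier alone shifts, or shifts well beyond the others, the compound becomes a candidate. Binding need not lead to passage across a membrane, so he should next measure liposome transport, turning to genetics or metabolomics if reconstitution destroys activity.

If all shift similarly, or he cannot run the comparison, he should report no convincing candidate and screen beyond amino acids. No universal cutoff can replace these controls. The effect is documented for only a handful of carriers, its mechanism is unknown, and its size in his preparation may differ.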